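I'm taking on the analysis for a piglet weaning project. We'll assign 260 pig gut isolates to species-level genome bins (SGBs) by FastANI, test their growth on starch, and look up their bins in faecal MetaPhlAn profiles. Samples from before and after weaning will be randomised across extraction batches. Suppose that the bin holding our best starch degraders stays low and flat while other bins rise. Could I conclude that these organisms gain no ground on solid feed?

A batch effect is what everyone will ask about, but randomisation keeps batch from tracking age. I'm less sure of the link between trait and trend, which runs through a name assigned twice, on separate evidence. When such assignments differ, one thing's properties get attached to another's history, and the result can look perfectly believable.

The starch phenotype will be filed by whole-genome similarity, and the trend by marker detection. My flat line might belong to a different organism, while our degraders are among the risers under another identifier. I would then reject the very association we're looking for. Nonzero values are no reassurance, since they only show that something is reported under that name.

In human gut collections, MetaPhlAn can place a whole bin's isolates somewhere other than their nearest SGB, matching database or not. That gives me grounds to suspect it in pigs, without telling me which bins, if any, are involved.

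So I couldn't conclude anything until I'd seen what the profiler calls these genomes. I'll simulate tenfold coverage from each of the 260, at the faecal read length, including strong matches and those that miss the FastANI cutoff. Each read set will go through the project's own version, database and settings. I'll rename bins that consistently come back as another SGB, settle mixed ones individually, and bring in the below-cutoff genomes under their profiler labels. If the degraders return their original identifier, the flat relative abundance stands for their species. If they return a different one, that is the row whose trend I need to read.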